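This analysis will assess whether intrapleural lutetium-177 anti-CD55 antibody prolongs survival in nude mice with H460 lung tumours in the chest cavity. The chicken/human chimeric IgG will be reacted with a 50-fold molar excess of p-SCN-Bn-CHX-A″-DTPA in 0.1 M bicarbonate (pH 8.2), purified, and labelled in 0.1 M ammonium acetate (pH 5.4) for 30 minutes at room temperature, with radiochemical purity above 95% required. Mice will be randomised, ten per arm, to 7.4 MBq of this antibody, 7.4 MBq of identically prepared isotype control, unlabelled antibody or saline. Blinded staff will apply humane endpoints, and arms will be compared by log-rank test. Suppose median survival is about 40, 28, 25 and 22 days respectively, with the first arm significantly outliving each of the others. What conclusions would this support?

The obvious reading is that directing lutetium-177 to CD55 prolongs survival, with the median extended by about 18 days over saline, or roughly 1.8-fold.

The main alternative is that any radioactive IgG placed in the pleural cavity would irradiate nearby tumour. The isotype arm tests this at the same activity and with the same preparation, and it reaches only 28 days, leaving a significant 12-day advantage for the targeted antibody. CD55 blockade alone is another possibility, but unlabelled antibody gives only 25 days. The large chelator excess could also impair antigen binding, but that would bring the targeted arm closer to the isotype arm and could not readily create their separation. Poor labelling is covered by the purity requirement, while randomisation and blinded endpoints guard against biased allocation and euthanasia decisions.

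None of these overturns the result. The smaller gains with isotype and unlabelled antibody are compatible with modest effects of untargeted radiation and antibody alone, although those would be claimed only if their own comparisons with saline supported them.

The obvious reading therefore holds. A 7.4 MBq intrapleural dose of lutetium-177 anti-CD55 antibody prolongs survival in nude mice bearing pleural H460 tumours, and it does so beyond either untargeted radiation or unlabelled antibody. This supports CD55-directed delivery of radiation as the source of the added benefit and justifies further preclinical development.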